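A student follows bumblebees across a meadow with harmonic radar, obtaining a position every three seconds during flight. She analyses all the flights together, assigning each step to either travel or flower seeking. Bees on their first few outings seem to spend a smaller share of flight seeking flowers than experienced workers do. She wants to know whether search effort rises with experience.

Question 1: What else could explain the difference?

Answer: Novices may search in wide arcs that a single search state misses. These get counted as travel, unequally among bees.

Question 2: How should she check?

Answer: She should compare pooled hidden Markov models with two states and with three (focused search, broad search and transit). The third is worth keeping if mapped arcs separate consistently from fast, straight flight.

Question 3: What would support her original reading?

Answer: Novices would still search less after each bee's focused and broad time were added together. Video would be needed to confirm feeding.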